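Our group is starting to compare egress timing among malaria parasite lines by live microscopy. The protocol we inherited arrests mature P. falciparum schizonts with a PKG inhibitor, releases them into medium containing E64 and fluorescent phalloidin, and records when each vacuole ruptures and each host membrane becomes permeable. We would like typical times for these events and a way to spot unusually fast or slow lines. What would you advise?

Steps that still occur under an inhibitor need not occur on schedule. E64 permits vacuole rupture and poration but can roughly double their time from washout, and may make different lines look alike.

Match the PKG inhibitor hold between lines, wash into 37°C phalloidin medium without E64, and start filming within about 4.5 minutes. Time events from washout, using a 30-minute pilot to choose your window. Reserve E64 for a separate arm asking whether poration happens at all. Experience differs among laboratories, so compare the two arms to check the delay yourself.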